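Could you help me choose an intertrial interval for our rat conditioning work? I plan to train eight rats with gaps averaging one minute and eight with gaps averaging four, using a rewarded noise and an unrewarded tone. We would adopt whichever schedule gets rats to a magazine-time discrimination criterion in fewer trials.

Your criterion could pick the wrong schedule, because some rats discriminate in entries or latency while barely doing so in time. Plot and report the cue difference in all three, for every rat, across training.

You can supplement these with each rat's first principal component of its z-scored trial measures, reversing latency. Whatever that shows, a gap between schedules could reflect either learning or manner of responding.

Give both groups a separate learning test, such as working to produce the noise, and choose your interval once that result is in.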